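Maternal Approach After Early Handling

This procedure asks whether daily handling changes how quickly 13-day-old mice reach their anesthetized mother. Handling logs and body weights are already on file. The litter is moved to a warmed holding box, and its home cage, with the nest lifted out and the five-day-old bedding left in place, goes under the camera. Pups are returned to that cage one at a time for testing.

1. Use the floor as it is. Pups may freeze on entirely clean bedding despite their mother's presence, which is why a fresh cage needs some soiled home bedding. This cage already smells of home, so nothing needs adding.
2. Level the bedding before each trial, so that every pup crosses a similar surface.
3. Keep the mother warm and in a fixed position, and start each pup at the opposite end, so that distances match.
4. Record for five minutes and score latency as usual, because there is no unfamiliar bedding to hold pups back.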